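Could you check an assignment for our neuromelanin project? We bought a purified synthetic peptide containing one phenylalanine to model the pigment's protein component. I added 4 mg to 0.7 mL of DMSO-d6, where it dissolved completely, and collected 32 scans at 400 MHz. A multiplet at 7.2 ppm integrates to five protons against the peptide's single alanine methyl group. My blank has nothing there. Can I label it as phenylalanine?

Yes, label it as the phenylalanine ring and finish the assignment normally.

A signal at that position deserves suspicion when it comes from an extract of isolated neuromelanin. Only around a twentieth of that pigment enters DMSO, so minor compounds leaching from the solid can rival the pigment's own signals. Your peptide dissolved completely. The tube therefore holds everything you weighed, in its original proportions, and a trace impurity will give only a trace signal. Five protons at the expected shift is just what one phenylalanine should give.

Reference the spectrum to residual DMSO at 2.50 ppm, correct the phase and baseline, and mark the solvent and water peaks using your blank. If you intend to report accurate integrals, make sure the delay between scans allows full relaxation. Then trace each residue's coupled protons with COSY, adding HSQC wherever they overlap. The protonated ring carbons should fall at about 126–130 ppm.

You have no pellet to extract again, and this assignment needs no diffusion measurement. The sample you have already made is sufficient.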